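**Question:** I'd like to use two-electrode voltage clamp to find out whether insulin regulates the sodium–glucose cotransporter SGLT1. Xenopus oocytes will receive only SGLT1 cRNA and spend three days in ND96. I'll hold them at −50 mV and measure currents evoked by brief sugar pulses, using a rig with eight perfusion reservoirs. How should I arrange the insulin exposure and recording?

**Best answer:** Everything between your hormone and your transporter is provided by the cell, so the perfusate acts on that relay as well as on the protein being recorded. A solution that gives excellent currents can still be a poor one for transmitting the stimulus.

Your relay begins at the endogenous insulin receptor. In oocyte urate uptake assays, as little as the 2 mM K⁺ in ND96 can obscure a severalfold response. Reduced signalling is the probable reason, although voltage or direct effects on transporters may contribute. With a different protein under clamp, I can only suspect the same problem, but it would make you dismiss real regulation.

Check by treating and recording in two solutions: ND96, and a K⁺-free version with NaCl raised to 98 mM. Rinse each oocyte into its assigned solution, record basal sugar current, apply 1 μM insulin for 30 minutes, and record again. Include vehicle time controls and water-injected oocytes in both. A masked response should show up as a greater gain without K⁺. Express that gain in nanoamperes as well as fold change, since the starting currents may differ, and confirm that phospho-Akt rises before accepting a negative.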